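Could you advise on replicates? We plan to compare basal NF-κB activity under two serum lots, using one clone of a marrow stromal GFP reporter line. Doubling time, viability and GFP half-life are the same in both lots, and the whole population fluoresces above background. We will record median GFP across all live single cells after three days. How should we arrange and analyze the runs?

People often worry about reporter insertion sites, but your single clone makes those identical.

You are also reading activity from a standing signal, which becomes treacherous when groups lose that signal at different rates. In aging blood stem cells, the green percentage can shrink as signaling grows, possibly because activated cells differentiate out of the stem cell gate and weak activity goes unrecorded.

Your design has no such unequal loss. There is no identity gate to leave, and dilution, death and GFP breakdown are matched. Nor are any cells below detection. Median GFP is therefore a sound basis for replication.

Start with four independent experiments, each containing both lots in duplicate wells. Average the duplicates, calculate the log ratio between lots for each experiment, and report the mean with its confidence interval, counting experiments as your replicates.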